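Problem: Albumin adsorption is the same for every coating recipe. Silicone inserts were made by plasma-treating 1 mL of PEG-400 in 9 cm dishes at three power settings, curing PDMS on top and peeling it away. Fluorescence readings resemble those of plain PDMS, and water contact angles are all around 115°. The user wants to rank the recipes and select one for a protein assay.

Such readings arise when the plasma-formed skin fails to transfer, leaving bare silicone. Your PEG was about 170 μm deep. Above roughly 50 μm skins fail, probably because their wrinkles cannot rest on the floor, so these data cannot rank the recipes.

Remake the inserts on 20–30 μm of liquid. Plasma-activate and weigh each dish, flood it with PEG, then drain it under vacuum, opening downward at 35°, for about an hour. Reweigh, adjusting the time until 2.2–3.4 mg/cm² remains. Confirm that the peeled faces wet before comparing adsorption.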